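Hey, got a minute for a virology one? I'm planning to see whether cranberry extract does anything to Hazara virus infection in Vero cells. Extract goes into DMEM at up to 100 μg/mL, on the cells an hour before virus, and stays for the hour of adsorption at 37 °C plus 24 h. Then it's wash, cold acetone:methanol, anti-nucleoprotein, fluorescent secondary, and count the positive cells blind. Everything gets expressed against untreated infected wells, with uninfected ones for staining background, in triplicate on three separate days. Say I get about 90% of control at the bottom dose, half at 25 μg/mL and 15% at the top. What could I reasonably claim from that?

The final count depends on virus surviving in the medium, entering a cell and making nucleoprotein, and on that cell staying attached through washing and fixation. The extract is present at every biological step. Its proanthocyanidins could bind virions before they reach the monolayer, coat the cell surface or interfere later, and each would lower the count. Free extract leaves with the wash, so interference with staining is unlikely to erase most positive cells.

Cells could also leave with that wash, and a detached cell scores the same as a protected one. However, cell loss alone would require about half the monolayer to disappear at 25 μg/mL and 85% at the top dose. That would be obvious under the microscope, and would be unusually severe for cranberry extract on Vero cells over about a day. Milder injury could depress nucleoprotein synthesis and exaggerate the top-dose effect, but is less likely to explain the midpoint. Since preparations vary, a nuclear counterstain and an ATP assay on washed, uninfected, extract-treated wells are worthwhile. Tetrazolium assays are less suitable because polyphenols can reduce the dye.

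The likeliest reading is real inhibition. A reasonable claim is that cranberry extract reduced Hazara virus infection of Vero cells dose-dependently, measured as nucleoprotein-positive cells at 24 hours, with half-maximal inhibition at roughly 25 μg/mL and 85% inhibition at 100 μg/mL. The words "at non-cytotoxic concentrations" can be added once cell numbers and viability are confirmed. The design does not identify the step affected or measure infectious virus yield.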